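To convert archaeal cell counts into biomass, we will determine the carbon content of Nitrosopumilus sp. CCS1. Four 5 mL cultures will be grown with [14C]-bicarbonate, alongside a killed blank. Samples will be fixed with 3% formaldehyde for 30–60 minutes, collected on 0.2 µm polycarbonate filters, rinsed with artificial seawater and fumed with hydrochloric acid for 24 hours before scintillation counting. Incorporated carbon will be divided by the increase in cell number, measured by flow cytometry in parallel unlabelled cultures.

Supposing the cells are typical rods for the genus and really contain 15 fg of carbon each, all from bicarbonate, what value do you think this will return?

Radiolabelled bicarbonate traces newly made biomass. Blank-corrected filter counts, converted using the specific activity of the medium's whole dissolved inorganic carbon pool, give the carbon incorporated, while acid fuming removes residual inorganic label. Dividing by the increase in cell number matches new carbon to new cells, so the unlabelled inoculum does not dilute the estimate.

Polycarbonate membranes act as sieves, and Nitrosopumilus rods are only about 0.2 µm wide, which raises the question of whether they slip through. Any that did would lower the result, since flow cytometry would still count them. However, the rods are roughly 0.5–1 µm long and stiffened by fixation, and they would have to enter end-on through a pore scarcely as wide as themselves. Under ordinary gentle vacuum, most should be retained. A few may pass, but even a 10% loss would return 13.5 fg, which makes little difference to a biomass conversion factor. Small metabolites lost during fixation are likewise a minor share of total carbon, most of which is in protein, nucleic acids and lipids.

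I would expect a value close to the true 15 fg of carbon per cell, roughly 13–15 fg, with some scatter from cell counting. The method is suitable as planned, and the mean of the four cultures can be used to convert counts into biomass.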